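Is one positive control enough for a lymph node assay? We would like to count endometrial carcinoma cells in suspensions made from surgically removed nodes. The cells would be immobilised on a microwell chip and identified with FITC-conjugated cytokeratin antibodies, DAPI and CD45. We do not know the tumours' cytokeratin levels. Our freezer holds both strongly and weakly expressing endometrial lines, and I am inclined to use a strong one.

Compare your conjugates with unlabelled primaries plus a fluorescent secondary on your weakest line. Direct cocktails miss roughly 90% of low-cytokeratin lung cancer cells in spiked blood on microwell chips, while finding most cytokeratin-rich cells. That may not carry over to nodes, but a strong control would hide it if it did.

Prelabel weak and strong lines with fixable tracker, mix each with leukocytes, and score the cytokeratin-positive share of tracked cells under each stain. Keep your conjugates if both stains find the weak line similarly well, and switch if the secondary finds far more.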